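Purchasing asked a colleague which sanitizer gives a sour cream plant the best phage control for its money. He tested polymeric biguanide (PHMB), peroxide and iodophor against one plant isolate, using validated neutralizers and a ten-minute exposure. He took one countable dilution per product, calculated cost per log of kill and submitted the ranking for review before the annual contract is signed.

The ranking may flatter PHMB. This polymer can draw infectious phages together, and each group registers as a single plaque. The plant could be paying for apparent kill that leaves phage alive. Validating the neutralizer offers no protection, because that test uses sanitizer that is already quenched.

The essential repair is to compare several times and dilutions. In three independent runs with water controls, sample at 0, 2, 10, 20 and 30 minutes, plate tenfold steps past the first expected empty plate, and calculate every dilution's titer separately. Look for dilutions that disagree and titers that recover by more than the control varies.

If either recurs, mark that product "not quantifiable, aggregation suspected" and assign no cost per log. Do not average the conflict away. Consistent peroxide and iodophor curves can take the usual log₁₀(control ÷ treated), but consistent PHMB curves establish only fewer plaque-forming units.

Support for this effect is sparse, so request electron microscopy to see whether treated particles are broken or merely grouped. Test several isolates before signing, since related phages can differ by several logs.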